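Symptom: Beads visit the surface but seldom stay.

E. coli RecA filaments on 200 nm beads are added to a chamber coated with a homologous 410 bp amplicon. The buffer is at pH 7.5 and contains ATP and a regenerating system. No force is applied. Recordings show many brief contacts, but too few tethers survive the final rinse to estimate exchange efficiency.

Rebuild the target with 35–40 single-stranded nucleotides at each end of the anchored strand, both complementary to the incoming DNA. Here, pair a 330-nucleotide outgoing strand with the middle of the 410-nucleotide anchor, then gel-purify the hybrid. Blunt targets this short are nearly inert under these conditions, whereas tailed ones should retain beads in roughly 10–20% of contacts. Support for that range is limited, so check it against a RecA-free chamber.

If you are studying initiation within intact duplex, tails may bypass that step. Keep the blunt ends, use pH 6.5 and collect about triple the encounters.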